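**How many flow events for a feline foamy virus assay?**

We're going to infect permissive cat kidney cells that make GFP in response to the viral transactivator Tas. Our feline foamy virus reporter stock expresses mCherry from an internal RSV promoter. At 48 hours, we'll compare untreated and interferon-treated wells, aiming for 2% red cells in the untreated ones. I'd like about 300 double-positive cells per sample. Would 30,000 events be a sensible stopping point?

That assumes half the red cells turn green, so measure the overlap first. A constitutive marker can label many cells with no detectable Tas activity. For RSV-marked prototype foamy virus in permissive HT1080 cells, only about a tenth are green at two days. Your virus and cells need their own figure.

Run a low-multiplicity pilot with and without interferon, block spread at 24 hours with an integrase inhibitor effective against your virus, and read on days two and four. Include a virus with its marker linked to Tas by 2A if you have one. If that also overlaps poorly, test the indicator by supplying Tas separately.

For each condition, collect N = 300/(f × p), where f is the day-two red fraction and p is the green share of red cells. Report both red titer and p, since inhibition can appear in either.

Until the pilot is read, budget 150,000 untreated cells, using p = 0.1. For strong inhibition, use p = 0.01 and budget 1.5 million, scaling up for any drop in red cells.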